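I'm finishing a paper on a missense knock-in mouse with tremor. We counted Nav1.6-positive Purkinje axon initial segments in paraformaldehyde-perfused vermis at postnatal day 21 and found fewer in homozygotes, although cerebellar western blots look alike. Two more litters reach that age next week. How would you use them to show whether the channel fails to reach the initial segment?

Use them to test whether the deficit survives better detection. Paraformaldehyde and weak antibodies can produce false negatives unevenly across genotypes, so repeating your protocol could repeat an artefact. Hold off even on "reduced".

1. Clear the blood with PBS, perfuse with 3% glyoxal, 0.75% acetic acid and 20% ethanol (pH 5.0), and leave the brains in that fixative overnight. Cryoprotect and section at 20 µm.
2. Pilot Nav1.6 antibodies on wild types. Proceed only when virtually all their Purkinje segments label.
3. Stain for Nav1.6 and Kv1.2 together overnight at room temperature. Kv1.2 reveals the pinceau enclosing each segment, sparing you a search through the granule layer's dense ankyrin-G. Verify that homozygotes have pinceaux.
4. Score each pup as 100 × positive segments / Kv1.2-identified segments.

If homozygotes also come out nearly all positive, drop the claim that the channel fails to arrive. Amount and function remain open, and function needs electrophysiology. Don't credit glyoxal alone unless you compare fixatives with everything else constant, because its independent effect hasn't been established.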